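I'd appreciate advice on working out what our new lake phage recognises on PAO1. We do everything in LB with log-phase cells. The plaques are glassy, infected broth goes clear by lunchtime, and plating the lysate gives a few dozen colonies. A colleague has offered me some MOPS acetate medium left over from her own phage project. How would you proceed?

Stay with LB. Switching helps when poor killing lets sensitive cells with scant receptor swamp the mutants, but your log-phase cultures already clear. Pick survivors from independent cultures, streak each three times, and sequence resistant isolates alongside the parent. Labs' experiences with media differ, so verify that resistance in LB first. Then measure free phage after ten minutes at an MOI of 0.01. Receptor mutants should leave nearly all of it unbound while the parent removes most, and complementation should restore adsorption and plaques.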